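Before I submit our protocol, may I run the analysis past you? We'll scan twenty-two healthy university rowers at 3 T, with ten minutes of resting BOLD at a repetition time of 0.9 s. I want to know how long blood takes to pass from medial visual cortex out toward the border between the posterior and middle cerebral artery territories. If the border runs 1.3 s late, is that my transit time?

Most people would subtract the two resting lags and call the difference transit. But visual regions also differ in how quickly their vessels answer neural activity. Stimulating them all together produces a pattern like the resting one, so much of your 1.3 s could arise without transport. Global signal regression won't dependably remove it.

Findings vary between labs, so test your own rowers:

1. Add a wide-field checkerboard reversing at 6 Hz, with ten cycles of 6 s on and 24 s off. Map lags against the activated region's mean.
2. Smooth both datasets by 8 mm. Detrend the resting run, filter to 0.01–0.1 Hz, upsample to 0.18 s and cross-correlate with the gray matter mean over ±5.8 s, keeping peaks above r = 0.3.
3. Center both maps within the activated region, then compare pattern and size.

Much larger resting lags would make transport worth considering. A match leaves its share unsettled, since transport and response timing may follow the same anatomy. Expect a correlation around 0.6. If sizes also agree, report a BOLD delay plausibly dominated by response timing, and take "transit time" out of the title.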